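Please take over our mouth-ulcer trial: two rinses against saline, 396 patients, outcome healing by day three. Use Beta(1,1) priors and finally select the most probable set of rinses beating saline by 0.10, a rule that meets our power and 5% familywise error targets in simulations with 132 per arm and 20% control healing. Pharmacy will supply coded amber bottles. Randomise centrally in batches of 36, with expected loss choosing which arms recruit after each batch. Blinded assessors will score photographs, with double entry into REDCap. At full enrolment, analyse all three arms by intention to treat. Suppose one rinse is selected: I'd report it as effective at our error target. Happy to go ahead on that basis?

A patient joining this trial receives a coded rinse and has an ulcer photographed on day three. Taste could reveal the treatment despite the amber bottle, but central randomisation protects allocation and blinded scoring limits assessment bias. The short follow-up also means that outcomes can be available between batches. Beta(1,1) priors carry roughly two patients' worth of information per arm, so they should matter little in well-filled arms.

What that patient can be assigned, however, depends on when they arrive. After each batch of 36, expected loss decides which arms recruit. With about 12 patients per arm initially and 20% healing, only two or three saline patients would be expected to heal, so early decisions will be noisy. An unlucky arm may be paused with its low estimate uncorrected. If that arm is saline, both rinses look better, while a paused effective rinse could be missed. Later patients may also differ in ulcer severity and have no concurrent controls.

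The simulations describe a different trial, with 132 patients in every arm. Here the arm sizes depend on the outcomes. The posterior remains valid under its model, but the frequency of false selections depends on the recruitment rule as well as the final decision rule. Reaching 396 patients and analysing all three arms by intention to treat does not restore that calibration. The true familywise error could be above or below 5%, and power could also change.

I would make one change before recruitment: drop the expected-loss step and allocate 12 patients to each arm in all eleven batches. That delivers the design already simulated, and a selected rinse could then be reported as effective at your error target, under the simulated assumptions. I am confident that the existing simulations do not establish that claim for adaptive recruitment, although the size and direction of the discrepancy are uncertain.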